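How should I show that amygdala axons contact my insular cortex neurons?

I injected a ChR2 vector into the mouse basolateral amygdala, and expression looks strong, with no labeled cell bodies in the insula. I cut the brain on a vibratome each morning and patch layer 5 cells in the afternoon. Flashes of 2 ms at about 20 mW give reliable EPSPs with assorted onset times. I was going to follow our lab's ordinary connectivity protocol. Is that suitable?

Yes, assuming that you mean tetrodotoxin (TTX) followed by 4-aminopyridine (4-AP). The setting that calls for a different protocol is the intact animal. With strong illumination through a craniotomy, 1 mM surface TTX removes indirect EPSPs and leaves direct ones, making 4-AP dispensable. Your light power resembles what is used there, but you are recording from vibratome slices, and power alone is no reason to import that procedure.

Collect stable control sweeps, then add 1 µM TTX to the perfusate. Once depolarizing steps fail to trigger spikes, expect the light response to have disappeared too. Next include 100 µM 4-AP alongside the TTX and repeat the same flashes. An EPSP that comes back indicates direct amygdala input, since 4-AP helps the illuminated terminals release while TTX keeps polysynaptic routes shut. You can finish with glutamate receptor antagonists in a few cells to verify that the recovered signal is synaptic.

Do not reject a cell because TTX alone erased its response. In your preparation, that is expected of connected cells as well.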